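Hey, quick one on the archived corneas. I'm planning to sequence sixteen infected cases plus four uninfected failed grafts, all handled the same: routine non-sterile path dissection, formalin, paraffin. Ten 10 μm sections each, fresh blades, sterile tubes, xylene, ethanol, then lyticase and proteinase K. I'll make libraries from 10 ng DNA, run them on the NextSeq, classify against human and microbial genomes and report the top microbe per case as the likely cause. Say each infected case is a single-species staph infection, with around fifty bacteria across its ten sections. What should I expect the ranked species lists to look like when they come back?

Fifty bacteria is the number that worries me. At about 3 fg per staph genome, that's roughly 0.15 pg of DNA, against perhaps 100 ng to 1 μg of human DNA from the sections. Your 10 ng input would hold only about one to five bacterial genomes' worth. At 20 million reads per sample, that means a few to a few dozen staph reads at best. Formalin damage will reduce usable molecules further, and lyticase digests fungal walls, so it won't help open staph.

Could background outweigh that? Very easily. Non-sterile dissection, processing fluids, wax and extraction reagents need only contribute a few hundred bacteria's worth of DNA to swamp it. Fresh blades and sterile tubes won't remove what's already in the block.

So expect overwhelmingly human reads, followed by similar lists in cases and controls, probably led by skin and water organisms such as Cutibacterium, Pseudomonas, Ralstonia or Sphingomonas, and varying by batch. Your true staph will usually sit well down the list or be missing. Even a high-ranking S. epidermidis could have come from handling.

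I wouldn't report the top hit as the cause. Add paraffin-only and extraction blanks, and call only organisms clearly above both those and your four grafts, accepting that most cases will be indeterminate. Better still, find the bacteria on Gram-stained adjacent sections, dissect those areas, add lysostaphin and try short-amplicon staph qPCR against the same controls.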